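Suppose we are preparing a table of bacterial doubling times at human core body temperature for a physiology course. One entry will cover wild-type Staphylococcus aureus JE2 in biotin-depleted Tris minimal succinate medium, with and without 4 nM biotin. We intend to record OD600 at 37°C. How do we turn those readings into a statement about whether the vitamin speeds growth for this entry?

Exponential growth makes ln(blank-corrected OD600) rise linearly with time, so doubling time equals ln 2 divided by the slope. Each slope describes only the temperature at which it was measured.

That matters when asking whether biotin helps at all, because in this system it trims doubling time by roughly a third at 30°C and undetectably at 37°C. Our table specifies core body temperature, so a gain at 30°C cannot fill the entry. Since laboratories' findings vary, we should check the value ourselves. Grow triplicates of both conditions at 37°C and report their doubling times.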